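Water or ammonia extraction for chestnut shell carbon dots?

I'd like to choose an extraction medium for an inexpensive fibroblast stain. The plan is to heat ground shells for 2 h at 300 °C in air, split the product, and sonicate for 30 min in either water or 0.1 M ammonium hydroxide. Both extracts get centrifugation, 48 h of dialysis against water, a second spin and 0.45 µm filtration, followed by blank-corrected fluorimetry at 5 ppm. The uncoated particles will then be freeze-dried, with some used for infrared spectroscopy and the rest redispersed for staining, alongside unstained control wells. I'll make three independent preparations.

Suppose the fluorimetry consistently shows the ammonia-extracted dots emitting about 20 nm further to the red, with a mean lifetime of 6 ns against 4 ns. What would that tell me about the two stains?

Carbon dot fluorescence depends strongly on surface groups. Heating shells in air leaves oxygen-rich surfaces, and ammonia can extract a more acidic fraction or modify those groups. Dialysis removes free ammonia, and at 5 ppm reabsorption should be slight, so the comparison reflects the extracted materials.

You measure before freeze-drying, so could the finished stains differ? That would require a lasting surface change or irreversible aggregation. Freeze-drying is mild for material formed at 300 °C, and these hydrophilic dots generally redisperse readily, reversing the quenching caused by packing in the powder. The difference should carry over.

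The result therefore indicates two stains with different populations of emitting states, probably through surface chemistry. The ammonia-extracted stain is modestly redder and has a 50% longer mean lifetime, which could help separate it from cellular autofluorescence in lifetime imaging. With such broad emission bands, both will probably suit the same filter set. Neither number measures brightness, so for routine imaging, choose whichever gives better contrast over your unstained wells.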